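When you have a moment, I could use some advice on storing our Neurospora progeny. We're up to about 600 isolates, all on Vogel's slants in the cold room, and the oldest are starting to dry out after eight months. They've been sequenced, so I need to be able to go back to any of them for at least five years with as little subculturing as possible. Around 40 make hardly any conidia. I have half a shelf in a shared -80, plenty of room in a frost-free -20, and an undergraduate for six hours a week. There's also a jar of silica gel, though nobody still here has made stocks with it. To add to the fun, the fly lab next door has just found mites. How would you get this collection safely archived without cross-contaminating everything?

I'd make two sets: glycerol stocks at -80 now, then silica stocks as backup. Six hundred cryovials fit in eight boxes, and both should comfortably outlast five years.

- Rescue the oldest first. Harvest directly where conidia are still viable, or subculture once for 7 to 10 days.
- For freezing, suspend conidia in 1 ml of 25% glycerol. Retrieve by scraping without thawing.
- For the 40 poor conidiators, freeze young mycelial plugs in 10 to 15% glycerol, with duplicates in another lab's -80.
- For silica, use plain 6 to 12 mesh gel without indicator dye. Half fill glass screw-cap tubes, bake at 180°C for two hours, and chill on ice. Add 0.5 ml of conidia in sterile 7% nonfat milk, shake, and ice for another 15 minutes. Dry for a week at room temperature, then seal.

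Only silica stocks belong in the frost-free -20, boxed airtight with desiccant, because defrost cycles damage wet stocks.

Mites carry conidia between tubes, so inspect slants under a dissecting scope, bag suspects, and stand racks over soapy water. Work in a biosafety cabinet with one strain open at a time and a blank in each batch.

At 50 isolates weekly, your undergraduate needs about three months for the frozen set. Keep the slants until you've revived a sample of each batch and all 40 poor conidiators.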